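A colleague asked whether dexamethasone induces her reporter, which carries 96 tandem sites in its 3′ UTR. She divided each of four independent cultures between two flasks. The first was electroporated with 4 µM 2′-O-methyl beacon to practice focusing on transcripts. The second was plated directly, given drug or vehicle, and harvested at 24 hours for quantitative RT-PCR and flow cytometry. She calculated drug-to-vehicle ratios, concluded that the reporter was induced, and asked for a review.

Trace which cells supplied the numbers before judging the ratios. Every RNA sample and flow measurement came from the second flask, which was separated before loading and never received beacon. Her ordinary comparison of drug with vehicle is therefore the right one.

The reason to look is that micromolar amounts of 2′-O-methyl probe, bound along a 3′-UTR array in living cells, can elevate both the message and its protein in certain lines. Had she harvested the electroporated flask, she would have needed to find the lowest dose giving full detection and verify expression against cells pulsed without probe. Probe in one flask cannot affect transcripts in another, so that work would add nothing to this conclusion.

She should finish as she began. Normalize reporter Ct values to a reference gene that is stable under dexamethasone, calculate ΔΔCt within each culture, and report fold induction with a confidence interval across the four cultures. For protein, compare background-corrected median fluorescence in live single cells. An increase over vehicle can be attributed to the drug.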